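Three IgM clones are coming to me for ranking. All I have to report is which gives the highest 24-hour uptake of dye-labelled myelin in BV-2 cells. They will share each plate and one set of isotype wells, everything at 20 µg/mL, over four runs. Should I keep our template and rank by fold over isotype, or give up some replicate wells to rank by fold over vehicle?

I'd be dividing by a treated group, and if that treatment inhibits, every quotient swells. Control IgM can indeed lower myelin uptake over this period, which is how an inactive clone can pass for a stimulator when vehicle is omitted.

But could it change the order? Within a plate, all three signals are divided by the same number. Comparing clone A with clone B gives (A/C)/(B/C), which is just A/B, whatever the control C does. Suppression would matter to a claim that uptake exceeds basal, and I'm only being asked which clone is highest.

Vehicle wells would cost me replicates without informing that choice. I'll keep the template, average the log ratios over the four runs, and hand back the ranking with the values labelled as fold over isotype.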